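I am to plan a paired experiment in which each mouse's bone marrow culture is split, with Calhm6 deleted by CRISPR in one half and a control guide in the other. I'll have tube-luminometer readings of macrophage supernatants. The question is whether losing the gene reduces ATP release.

My readings will reflect whichever release my trigger provokes. Brief calcium removal works for CALHM1 but, for unknown reasons, reveals nothing for mouse CALHM6, so a negative would leave my question open. I need three hours of accumulation from resting cells in calcium-containing medium with 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM ARL 67156. Each half gets inhibitor-only wells, and I'll subtract the deleted half's rise from the control half's, checking LDH for unequal lysis. This works in knockout macrophages, so I'll confirm deletion and pilot it on my edited cells.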